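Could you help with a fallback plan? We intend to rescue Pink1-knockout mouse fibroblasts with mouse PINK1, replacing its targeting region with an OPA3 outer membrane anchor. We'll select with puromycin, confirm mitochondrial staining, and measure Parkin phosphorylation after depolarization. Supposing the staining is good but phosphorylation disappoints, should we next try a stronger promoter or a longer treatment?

Both options assume that a correctly placed protein is ready to work. Wherever function needs further steps, appearances can stay normal while one of those steps fails. In ageing mutant flies that fly poorly, for instance, a membrane stain shows long nerve branches on the flight muscles even as their synapses deteriorate.

Your mitochondrial staining could flatter the rescue as those branches flatter the nerve, and you might spend months boosting an inactive protein. Anchored human PINK1 can accumulate with no detectable phosphorylation of ubiquitin or Parkin, depolarized or not. It probably needs to engage the TOM import complex, which the anchor avoids. For mouse this is only a suspicion, and even the human reports conflict, some describing Parkin recruitment.

I would change the route first. Put an HSP60 presequence on your fragment, and use an alignment to confirm that you have everything from the equivalent of human Ile111 to the end. That preserves the predicted helix and the C-terminal extension it packs against. Compare both fusions with full-length and kinase-inactive mouse PINK1 at controlled expression, starting with three hours of vehicle or 10 µM CCCP. Confirm depolarization by OPA1 cleavage. If the anchor is at fault, the presequence version should restore phospho-Ser65 ubiquitin.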